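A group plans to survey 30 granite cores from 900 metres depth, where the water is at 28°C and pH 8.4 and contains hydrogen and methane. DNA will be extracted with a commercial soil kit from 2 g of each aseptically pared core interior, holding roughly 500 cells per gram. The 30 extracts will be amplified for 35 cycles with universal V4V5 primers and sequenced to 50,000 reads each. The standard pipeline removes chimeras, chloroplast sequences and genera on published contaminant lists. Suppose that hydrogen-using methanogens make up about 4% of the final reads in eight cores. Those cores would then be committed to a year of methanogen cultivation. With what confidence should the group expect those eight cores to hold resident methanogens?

Is the result plausible? Warm, mildly alkaline water containing hydrogen suits methanogens, although the methane could be abiotic or have migrated from elsewhere.

How much material supports it? Each extraction starts with 2 × 500 = 1,000 cells. Taken literally, 4% represents 0.04 × 1,000 = 40 cells before extraction losses. At a few femtograms per cell, total DNA is only a few picograms, so stray template could rival it after 35 cycles. Sequencing 50,000 reads adds no independent evidence about where those few molecules came from.

Doesn't the pipeline deal with contamination? It removes familiar offenders, but cannot identify what entered this kit lot or laboratory, and no blanks are described. Removing abundant contaminants also inflates the percentage of whatever remains.

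Would methanogens really be contaminants? They are not typical reagent organisms, which counts in their favour. However, drilling fluid, other anaerobic samples or earlier amplicons could supply them, and a list would probably let them through. Paring removes surface contamination but cannot exclude fluid entering microfractures or DNA introduced later.

Does finding them in only eight cores reassure me? Not much. Patchy colonisation could give that pattern, but so could one affected extraction batch or sporadic amplification of trace template. Even native DNA might come from dead cells.

Where does that leave me? I would have low confidence that these particular eight cores hold resident methanogens, and the design supports no defensible numerical probability. I would defer the year of cultivation until two conditions are met. The same methanogen variants should recur in independent interior extractions using another kit lot, and their copy numbers by mcrA qPCR should clearly exceed what parallel extraction blanks and drilling-fluid carryover could explain. Only cores that clear both would earn the incubator space.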